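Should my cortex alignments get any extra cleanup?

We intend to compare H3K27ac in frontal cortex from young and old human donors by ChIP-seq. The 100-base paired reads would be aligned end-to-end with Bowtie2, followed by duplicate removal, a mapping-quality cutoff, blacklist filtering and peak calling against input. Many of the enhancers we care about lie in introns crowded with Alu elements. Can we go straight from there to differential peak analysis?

Yes. The extra cleanup you may have seen for cortex belongs to RNA-seq, where STAR and HISAT2 report false introns between neighboring similar repeats, especially in rRNA-depleted libraries. Those can look canonical and reproducible, so they are screened with EASTR, by flank similarity and genomic copy number, before assembly. Your Bowtie2 alignment is unspliced. It never reports an intron, however many Alus are nearby, which leaves that screen nothing to remove. Keep the filters you listed, call peaks against input, and go ahead with the age comparison.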